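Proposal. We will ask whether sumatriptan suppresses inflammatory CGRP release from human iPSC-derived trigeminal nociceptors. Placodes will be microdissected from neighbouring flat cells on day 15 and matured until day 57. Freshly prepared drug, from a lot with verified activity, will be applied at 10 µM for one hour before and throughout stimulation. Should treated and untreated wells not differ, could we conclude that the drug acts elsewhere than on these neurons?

Review. An inactive compound would be the first suspect after a negative result, but your verified, fresh stock answers that.

My objection concerns enriching the cells before their identity is fixed. Discarded bystanders can be the source of developmental cues, and without them a model may never acquire the function that a drug is meant to inhibit.

Dissected placodes lose CGRP and mature as non-peptidergic nociceptors, probably because an unidentified cue from the flat cells is missing. With essentially no evoked release to suppress, sumatriptan would appear ineffective, and you would wrongly exclude a neuronal site of action.

Please replace dissection with replating of the whole culture, which preserves CGRP and its release by inflammatory soup. The methods should specify gentle Accutase dissociation of all cells on day 15, seeding at 200,000 total cells/cm² on Matrigel, and maturation medium containing 2 µM forskolin. Hold forskolin constant across the assay groups. Require a clear rise over vehicle after 24 hours of soup before judging the drug, which should then suppress that rise.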